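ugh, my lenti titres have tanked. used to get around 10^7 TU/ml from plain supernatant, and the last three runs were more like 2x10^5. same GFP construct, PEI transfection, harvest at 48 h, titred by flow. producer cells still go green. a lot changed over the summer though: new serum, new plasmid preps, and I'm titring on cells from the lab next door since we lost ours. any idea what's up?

My best bet is a bad prep of a packaging or envelope plasmid, with the borrowed cells a close second. Green producers only show that the transfer plasmid got in, and they'll glow just as well without Gag-Pol or VSV-G.

Check the cells first, since that needs no new virus. Titre a frozen aliquot of an old, good batch (or a colleague's known stock) beside your new supernatant, on both the borrowed cells and your producer 293Ts. If both viruses read low only on the borrowed cells, your production is fine. Ask what line they are, test for mycoplasma, and titre on healthy 293Ts meanwhile, with about 8 µg/ml polybrene and flow at 72 h. Calculate from wells that are 2 to 20% positive, using the cell count at transduction.

If the old virus reads normally and the new one is low, go after the plasmids. Digest them or get whole-plasmid sequencing, including the transfer vector, since LTR recombination can leave GFP expression intact. Check concentrations on a gel or by fluorometry, because RNA inflates NanoDrop readings. Also confirm that nobody switched packaging systems: third-generation packaging needs separate Rev and won't support a Tat-dependent transfer vector. Remake anything doubtful as an endotoxin-free prep from a verified clone, growing the transfer plasmid in Stbl3 or similar at 30°C.

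Serum comes third, as a poor lot can cut yield, though fiftyfold would be a lot. You can test it alongside the plasmids in one six-well plate: all new preps, all old or borrowed preps, three wells each swapping in one trusted plasmid, and all new preps with different serum. Whichever swap restores the titre identifies the culprit.

If even the trusted plasmids fail, thaw early-passage, mycoplasma-free producers and use fresh PEI, aiming for over 80% green cells. Once it's working, freeze single-use aliquots of a good batch to include in every titration.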